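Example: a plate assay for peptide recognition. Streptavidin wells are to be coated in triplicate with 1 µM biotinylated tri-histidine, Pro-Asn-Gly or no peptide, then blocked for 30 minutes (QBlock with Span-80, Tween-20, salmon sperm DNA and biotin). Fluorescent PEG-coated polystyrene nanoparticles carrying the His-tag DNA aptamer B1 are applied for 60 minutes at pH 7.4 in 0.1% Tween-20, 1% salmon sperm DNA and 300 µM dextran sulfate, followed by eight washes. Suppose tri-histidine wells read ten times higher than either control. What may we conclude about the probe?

I first wonder whether tri-histidine could simply attract a DNA-coated particle by charge. At pH 7.4 its side chains are mostly neutral, and the salmon sperm DNA and dextran sulfate provide a huge excess of competing polyanion. PEG and Tween also suppress sticking to polystyrene. I can't see such weak attraction producing a tenfold difference after eight washes.

Next I ask whether the supporting reagents could create the contrast. Free biotin in the block could replace bound peptide, but biotin leaves streptavidin far too slowly for much exchange in 30 minutes, and both peptides share that anchor. Span-80 and Tween could extract a little dye or alter the particle surface, but that would affect all wells alike. The competitor DNA, dextran sulfate and washes might weaken aptamer binding, which would shrink the signal. None of these gives me a convincing false positive confined to tri-histidine.

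I would conclude that the probe binds immobilized tri-histidine selectively over Pro-Asn-Gly and the blocked streptavidin surface, most likely through B1. A scrambled-aptamer particle would formally establish that attribution. Since each particle can make many contacts, the tenfold ratio doesn't give the affinity of a single aptamer, but the reading of selective peptide recognition stands.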